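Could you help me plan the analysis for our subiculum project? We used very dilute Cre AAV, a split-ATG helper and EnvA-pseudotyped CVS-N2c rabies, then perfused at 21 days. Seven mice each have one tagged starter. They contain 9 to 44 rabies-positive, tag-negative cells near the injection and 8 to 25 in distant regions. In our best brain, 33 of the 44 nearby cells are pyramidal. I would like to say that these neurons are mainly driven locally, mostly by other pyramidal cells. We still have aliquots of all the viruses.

Use those aliquots on several no-Cre mice before making either claim. Even a split-ATG helper can leak enough TVA to let properly pseudotyped rabies enter cells directly. Those cells show no tag and sit near the injection, so they look like local inputs. With one starter, they could account for much of your local count.

1. Omit only Cre. Match the batches, doses, coordinates and section sampling, and wait the full 21 days. Labelling accumulates, so an earlier control would understate the background.
2. Count local cells in each control (B) within the boundary used for your local non-starter counts (L). Compare how far the cells spread in the two groups. Check that controls have no distant labelling, as expected when leaky cells make too little glycoprotein. Your distant counts (D) then need no correction.
3. Estimate the ratio as (mean L − mean B)/mean D. For an approximate interval, repeatedly resample animals from both groups and recalculate it. Do not take logs, because corrected counts can reach zero or below.
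4. Take the highest control count, Bmax, and calculate (L − Bmax)/D for every brain. A claim of local dominance should stay above 1 under this test. Where L is no greater than Bmax, call the local labelling indistinguishable from background, but keep the animal in the analysis.
5. Test the pyramidal claim by assigning all background to that type: (C − Bmax)/(L − Bmax), with C as the pyramidal count. For your best brain, this is (33 − Bmax)/(44 − Bmax), so the majority survives only if Bmax is below 22.
6. Show raw, control and corrected values together. Until you have controls, present the raw ratio as an upper estimate and withhold the dominance claim.

The highest of a few controls is not a strict ceiling, and subtraction will not tell you which cells are connected. Phrase the result in terms of labelled cells, since tracing samples inputs incompletely and does not measure drive.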